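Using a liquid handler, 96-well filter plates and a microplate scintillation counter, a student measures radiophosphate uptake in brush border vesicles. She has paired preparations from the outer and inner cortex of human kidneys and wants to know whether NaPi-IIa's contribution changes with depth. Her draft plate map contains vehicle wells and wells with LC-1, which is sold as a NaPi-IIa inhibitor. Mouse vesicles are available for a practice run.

**Question 1. What would her draft plate measure, and would practising on mice reveal any problem?**

It would measure total SLC34 activity, because LC-1 stops NaPi-IIa, NaPi-IIb and NaPi-IIc alike. Calling this NaPi-IIa adds around 20–40 percentage points to the human figure, whatever instrument counts the tracer. A regional difference in NaPi-IIb/c could then pass for one in NaPi-IIa. Mouse vesicles would give false reassurance, since NaPi-IIb/c contributes almost nothing there.

**Question 2. How should she run and analyse the plates?**

Above all, she should add wells containing a selective NaPi-IIa blocker such as BAY-767. She first titrates each inhibitor in her vesicles between 1 nM and 100 µM, above which neither dissolves. Inhibition is generally strongest with 100 µM in the uptake solution.

Each regional sample then gets triplicate wells of all three treatments in NaCl and again in KCl, all containing 1% DMSO. She stops uptake within the linear phase, normally at ten seconds at 25°C and pH 7.4.

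The NaCl-minus-KCl differences are V for vehicle, S for BAY-767 and P for LC-1. NaPi-IIa accounts for 100 × (V − S)/V percent, NaPi-IIb/c for 100 × (S − P)/V, and other families for 100 × P/V. She compares regions within each donor, keeping sexes and age groups apart.

**Question 3. What must she check before trusting the comparison?**

Within error, S should lie between V and P, and it should almost equal P in mice. Neither drug should alter sodium-dependent leucine uptake or sodium-independent phosphate uptake. Both titrations should level off. Too little BAY-767 shifts NaPi-IIa activity into the NaPi-IIb/c category, cross-inhibition shifts it the other way, and too little LC-1 swells the remainder. Selectivity is known only from expression systems, and any replacement compound needs testing against all three transporters at its working concentration. Even clean results cannot distinguish NaPi-IIb from NaPi-IIc or show that the remainder is PiT-1 or PiT-2.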